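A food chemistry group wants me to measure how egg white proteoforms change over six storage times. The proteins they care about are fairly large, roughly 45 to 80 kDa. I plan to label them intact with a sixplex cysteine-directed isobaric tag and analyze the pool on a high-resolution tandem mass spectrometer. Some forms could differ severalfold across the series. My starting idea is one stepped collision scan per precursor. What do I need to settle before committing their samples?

I need to know how many proteoforms will give me a whole time course. For small iodoTMT-labeled bacterial proteoforms in uneven mixtures, stepped HCD at 30/40/50% delivers six reporters for only a quarter or so of cysteine-containing identifications. The ratios that survive can be accurate, so an accuracy test alone won't answer my question.

In those samples, splitting the work between 25% CID for sequence and 80% HCD for reporters about doubles the quantified total and costs nearly a third of the identifications. My proteins are above the roughly 40 kDa range where that trade is dependable, and I could pay the cost without getting the return.

I'll therefore make one pool with realistic channel ratios and inject it both ways. For each run, I'll tally the cysteine-containing proteoforms with every reporter present, then divide by all cysteine-containing identifications. Two poor results would send me to the weak channels, the load and the labeling.

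The storage series gets the split scans if they raise the tally. Otherwise, it gets the stepped scan.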